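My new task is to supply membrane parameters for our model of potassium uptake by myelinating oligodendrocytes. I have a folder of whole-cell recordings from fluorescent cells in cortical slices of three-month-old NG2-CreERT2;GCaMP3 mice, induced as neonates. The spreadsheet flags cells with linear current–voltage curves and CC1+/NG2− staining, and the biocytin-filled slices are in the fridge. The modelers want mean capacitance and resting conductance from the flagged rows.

Before averaging anything, I need to know which stage these numbers describe. The cells were found by their own GCaMP3 signal, and that signal drops as oligodendrocytes mature. The flagged rows are therefore most likely premyelinating cells, which already have linear curves and CC1, despite the age of the mice. Their values would give the model the membrane of a cell that has no sheaths.

I will stain the stored slices for myelin basic protein (MBP), using 1% Triton and four nights in primary antibody. Then I will trace the fills at about 0.3 µm steps, trusting a negative only where adjacent myelin stains at that depth. Only cells continuous with MBP+ sheaths will enter the averages, and I should expect few or none.

If none qualify, I will tell the modelers that we need new recordings with a reporter known to stay bright in mature cells. The dimming is not well quantified, so I will also look in anti-GFP-stained sections for myelinating cells that our recordings missed.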